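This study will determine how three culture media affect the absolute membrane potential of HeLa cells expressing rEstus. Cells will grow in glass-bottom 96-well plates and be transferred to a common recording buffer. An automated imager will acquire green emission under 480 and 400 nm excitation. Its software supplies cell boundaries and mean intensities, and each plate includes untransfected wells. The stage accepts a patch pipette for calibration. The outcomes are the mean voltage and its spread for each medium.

Both intensities will be measured exclusively on plasma membrane pixels identified at 480 nm. The software's filled cell regions can include compartments whose sensor is almost invisible at that wavelength, bright at 400 nm, and unresponsive to surface voltage. A 10% addition to F400 makes a resting cell appear about 10 mV more positive, so a medium that alters trafficking could seem to alter voltage. Untransfected wells lack this signal and cannot be used to subtract it.

1. Acquisition will begin after about one second of illumination to let photoswitching settle.
2. Four 3×3 ridge filters, weighted −1, 2, −1 horizontally, vertically and along each diagonal, will be applied to the 480 nm image. The largest response at each pixel will be retained and thresholded by Otsu's method.
3. Masks will be superimposed on the 400 nm image. Segments contacting internal spots or showing poor surface localization will be deleted.
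4. One mask per cell will serve both channels, giving R = (mean F480 − background480)/(mean F400 − background400). Background estimates will be reviewed for every plate, since F400 is weak and overlaps autofluorescence.
5. Voltage-clamped cells will be processed with identical masking, optics and buffered pH, and fitted to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].
6. Voltages will follow from V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Estimates near a plateau will be marked unreliable before each medium is summarized.

The basis for this region choice is qualitative and limited to rEstus in HEK293T cells, and the automatic mask has been demonstrated only for making ratio images. We will therefore inspect both channels and compare masks with manual tracings in every medium before batch processing. Masks will be thinned if inward expansion reduces R. Individual calibration curves should nearly coincide, and wells given 1 µM gramicidin should cluster near 0 mV. Strongly positive outliers will be examined for interior 400 nm fluorescence.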